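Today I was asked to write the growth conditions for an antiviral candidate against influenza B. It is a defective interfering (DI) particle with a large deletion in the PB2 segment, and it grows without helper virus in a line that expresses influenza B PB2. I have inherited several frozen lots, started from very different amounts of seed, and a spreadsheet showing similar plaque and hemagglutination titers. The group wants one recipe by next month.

My first thought is to pick the recipe that uses the least seed. But what does a plaque on this line require? The cells make PB2, so the DI segment should be unnecessary. A particle without it would plaque and agglutinate red cells while offering no DI RNA to compete with the target virus. At very low multiplicity, such a particle usually enters a cell alone, and its descendants inherit the gap over many rounds. My matching titers could conceal a potency difference of more than tenfold.

I need fresh lots at 0.1, 0.01, 0.001 and 0.0001 plaque-forming units per cell. I will collect each when its own plaque titer peaks, because activity decays afterward.

Next I will assay released particles by RT-qPCR, using a junction-spanning primer for the DI RNA and separate assays for essential segments 5 and 8. My ratio is DI copies ÷ [(segment 5 copies + segment 8 copies) ÷ 2]. A falling ratio with agreeing references points to segment loss. I need replicates, since qPCR and plaque counts can vary by 40–50%. I will also look for new deletions in all segments by RT-PCR, although a clean gel cannot tell me that each particle has the DI segment.

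The deciding test is interference in ordinary cells. I must include a light challenge, around 0.01, because at 10 good and poor lots can look alike. I will count plaques on ordinary cells, as hemagglutination would include defective progeny.

I will choose on suppression, with RNA and titer as support. An RNA-rich lot grown at 0.1 could still be less potent. Any change of seed or scale means repeating the checks.

This reasoning rests on one influenza A system, with segment loss inferred indirectly, so my screen must show whether it holds for influenza B. Assays in MDCK cells with trypsin will also largely miss protection through interferon.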